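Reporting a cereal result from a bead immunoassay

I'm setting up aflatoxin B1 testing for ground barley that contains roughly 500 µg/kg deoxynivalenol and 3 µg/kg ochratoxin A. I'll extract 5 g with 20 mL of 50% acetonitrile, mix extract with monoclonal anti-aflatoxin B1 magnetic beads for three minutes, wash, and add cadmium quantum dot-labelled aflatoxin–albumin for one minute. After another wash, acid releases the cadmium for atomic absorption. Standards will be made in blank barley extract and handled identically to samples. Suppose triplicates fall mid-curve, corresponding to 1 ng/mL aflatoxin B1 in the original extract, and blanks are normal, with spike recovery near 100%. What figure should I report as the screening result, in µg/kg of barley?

I start with the amounts: 5 g in 20 mL gives 4 mL of extract per gram, so complete extraction would put deoxynivalenol at about 125 ng/mL and ochratoxin A at 0.75 ng/mL. Could either occupy the antibody and pass for aflatoxin? Deoxynivalenol would need roughly 0.8% cross-reactivity to explain the whole signal, and ochratoxin would need more than 100%. Both are structurally very different from aflatoxin B1, so I expect binding to this monoclonal to be far below those levels.

Next I wonder about the acetonitrile and the short incubations, which may weaken binding or stop it short of equilibrium. The standards share the same matrix, solvent and timing, though, so those effects are built into the curve. A mid-curve reading shows that the response is not saturated, and the normal blanks and good recovery give me no reason to apply a correction.

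The concentration already refers to the original extract, so I need no further dilution factor: 1 ng/mL multiplied by 20 mL is 20 ng, and dividing by 5 g gives 4 ng/g. I would report a screening result of 4 µg/kg aflatoxin B1 in the barley.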